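How long does a pure fraction stay pure? Some proteins slowly switch between single and paired forms. Isolate the pairs, refrigerate them for days, and you have a mixture again, which may refuse to crystallise. Whenever a sample can still change, its age becomes an experimental variable.

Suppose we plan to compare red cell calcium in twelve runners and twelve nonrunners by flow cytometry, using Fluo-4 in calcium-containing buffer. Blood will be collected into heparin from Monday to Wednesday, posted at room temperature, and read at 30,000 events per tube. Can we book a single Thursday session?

Our tubes, like that fraction, will go on changing, each for a different time. Under the microscope, red cells kept warm in heparin read high for calcium, probably because they exhaust their fuel and leak. Monday's donors could look abnormal just for coming first.

Cytometry is untested here, and laboratories disagree about storage, so pilot both groups fresh and at 24, 48 and 72 hours. Collect into citrate-phosphate-dextrose-adenine (CPDA) and ship at 4°C. Cold failed our protein, but it helps these cells: preserving fuel and membranes seems more important than normal plasma calcium or running pumps. Draw from both groups each day, and book Thursday alone only if three days' drift is small beside the difference you seek.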